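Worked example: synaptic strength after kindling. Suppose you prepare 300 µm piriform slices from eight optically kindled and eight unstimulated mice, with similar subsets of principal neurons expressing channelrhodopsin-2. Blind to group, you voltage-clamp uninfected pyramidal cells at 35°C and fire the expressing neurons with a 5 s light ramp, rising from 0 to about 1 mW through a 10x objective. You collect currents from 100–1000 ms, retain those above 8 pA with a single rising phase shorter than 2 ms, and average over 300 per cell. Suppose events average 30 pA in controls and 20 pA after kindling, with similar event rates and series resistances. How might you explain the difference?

Let's follow what produces each event. The ramp brings expressing neurons to threshold at different times, so we see mostly separate inputs from individual axons. Our patched cell has no opsin, so it contributes no photocurrent.

What else does the light do? During our window it reaches only about 0.2 mW, so heating is negligible. Channelrhodopsin admits calcium and desensitizes, and repeated firing depresses synapses, but both groups get the same treatment. To lose a third of the amplitude this way, we'd need substantially different firing, which similar expression and event rates make unlikely.

Next come the slice and pipette. Cutting removes connections, mainly changing event numbers, while the pipette dialyses the cell and filters its currents. Both are shared, and series resistances match, so neither offers a good explanation.

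Finally, we have our selection rules. The rise criterion removes most overlapping events, although some spontaneous ones will slip in, which we can gauge from the pre-light baseline. The 8 pA floor removes more events from the weaker group, so it would tend to understate the difference.

We can therefore explain the result as roughly a one-third weakening of individual recurrent excitatory connections after kindling, plausibly a homeostatic response to repeated overactivity. Fewer postsynaptic AMPA receptors are a good candidate. However, these events are spike-evoked and may contain several quanta, so reduced release could also contribute. Quantal amplitudes in strontium and paired-pulse ratios would help us locate the change.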